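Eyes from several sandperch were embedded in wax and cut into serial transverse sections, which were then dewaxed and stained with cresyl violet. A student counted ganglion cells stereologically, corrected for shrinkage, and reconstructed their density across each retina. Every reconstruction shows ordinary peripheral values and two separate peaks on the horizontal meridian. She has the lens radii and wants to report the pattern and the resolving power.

Counted density equals true density times the fraction of cells made visible. In whole-mounts, dye enters through the retinal surface, so clinging vitreous can lower that fraction centrally and split a streak. These sections were stained on their cut faces, so vitreous could not block the dye, and the recurring peaks stand.

Peak density D in cells/mm² gives √D cells per millimetre. A millimetre spans a = arctan(1/f) degrees, where f is 2.55 times the lens radius in millimetres. Each cycle needs two cells, so acuity is √D/(2a) cycles/degree.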